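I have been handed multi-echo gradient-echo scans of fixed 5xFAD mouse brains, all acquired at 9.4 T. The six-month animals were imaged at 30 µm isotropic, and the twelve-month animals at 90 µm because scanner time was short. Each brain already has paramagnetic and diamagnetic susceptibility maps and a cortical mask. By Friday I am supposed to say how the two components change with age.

Age and voxel size change together here. Could I assume that big voxels just cancel opposing sources and shrink both components? No. With DECOMPOSE-QSM in this kind of cortex, going from 30 to 90 µm raises mean paramagnetic susceptibility (PCS) while lowering diamagnetic magnitude (|DCS|), probably because small plaques are diluted and their fields poorly sampled. The older mice could look richer in iron with no tissue change.

So I need the complex data. I will denoise, keep echoes from about 3 to 15 ms, and crop the younger brains' k-space to 45, 60 and 90 µm at a fixed field of view. Each version gets its own unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in millimeters. Averaging the existing maps would miss the reconstruction bias.

In matched cortex, excluding vessels and artifacts, I will plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. The evidence is too thin to borrow a correction factor, so these curves must size the bias. I will compare ages only at 90 µm.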